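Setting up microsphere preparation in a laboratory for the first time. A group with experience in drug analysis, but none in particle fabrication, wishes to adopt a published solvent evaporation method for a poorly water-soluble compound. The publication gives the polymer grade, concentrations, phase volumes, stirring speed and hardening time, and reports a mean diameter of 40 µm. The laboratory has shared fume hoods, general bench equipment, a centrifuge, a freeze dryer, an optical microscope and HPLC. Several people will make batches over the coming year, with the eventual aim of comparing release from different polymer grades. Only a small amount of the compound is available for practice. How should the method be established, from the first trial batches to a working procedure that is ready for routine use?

Reproduce the published size with blank particles first, then introduce the compound.

- Fix one stirrer, vessel, stir bar or impeller, and hood position for everyone, since two stirrers at the same rpm can mix differently enough to imitate or hide a difference between grades.
- Make blanks with fresh polymer solution and fully dissolved stabiliser, sizing about 300 particles per batch by microscopy. Adjust speed until three consecutive batches average within about 10% of 40 µm.
- Confirm that washed, freeze-dried particles redisperse.
- Check HPLC recovery with spiked blanks, then make three loaded batches, measuring size, yield, loading and release under sink conditions.
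- Write the procedure with acceptance limits and a batch record that identifies the stirrer, and qualify each operator on blanks. Repeat the blanks whenever the mixing equipment changes.

When comparing grades, spread each across operators and match particle sizes, because polymer viscosity changes size and therefore release.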